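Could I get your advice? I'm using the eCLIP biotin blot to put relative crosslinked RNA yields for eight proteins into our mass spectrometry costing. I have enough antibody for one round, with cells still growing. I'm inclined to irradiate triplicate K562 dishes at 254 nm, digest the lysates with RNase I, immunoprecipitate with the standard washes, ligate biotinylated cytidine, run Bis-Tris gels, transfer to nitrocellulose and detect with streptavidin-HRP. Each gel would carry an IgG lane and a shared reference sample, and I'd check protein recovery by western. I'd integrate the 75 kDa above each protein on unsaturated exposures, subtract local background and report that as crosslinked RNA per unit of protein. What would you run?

The weak point is attributing everything in that 75 kDa window to crosslinked RNA. Your IgG lane lacks the target protein and everything that accompanies it, so it only measures what sticks to beads and generic antibody. A real pulldown may also contain tightly bound, uncrosslinked RNA, naturally biotinylated proteins, or material labeled during ligation. Washing, denaturation and nitrocellulose should remove most free RNA, but any remaining signal could differ among your eight targets, and local background subtraction won't remove something confined to the lane. I can't predict its size, but it could make a poor crosslinker look cheap to analyze. Only the same pulldown from unirradiated cells will reveal it, and you can still arrange that.

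The denominator has a related problem. Eight antibodies give eight different western responses per mole, so those bands can compare recovery among replicates but cannot put different proteins on one scale. The shared reference corrects gel and exposure differences only.

Ligation worries me less, assuming you retain eCLIP's usual dephosphorylation, since RNase I leaves ends that cannot otherwise accept the cytidine. The label counts ligatable fragments rather than RNA mass, which is a reasonable proxy for crosslinked molecules when costing. Unsaturated exposures address detector range, while crosslinked partner proteins remain a possible contributor that I would tolerate in a rough estimate.

I would run your protocol with two changes. Leave dishes unirradiated and divide each antibody among four equal, slightly smaller pulldowns, three with UV and one without, processed together and loaded on the same gel. Then run an aliquot of every eluate on a fluorescent protein-stained gel beside BSA standards, using the western to locate the target, and convert its band to approximate moles. Report biotin signal per mole after subtracting the corresponding no-UV value. Where a target is too faint or hidden by antibody chains, cost it from UV-dependent signal per cell input instead.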